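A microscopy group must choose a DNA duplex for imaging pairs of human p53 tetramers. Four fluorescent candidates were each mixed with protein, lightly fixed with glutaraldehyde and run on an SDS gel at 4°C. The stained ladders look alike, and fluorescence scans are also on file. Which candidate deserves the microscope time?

Fixation preserves assemblies, and SDS-PAGE sorts them by size. Despite reacting poorly with glutaraldehyde, bound duplex travels with fixed p53. Each band's fluorescence is therefore

F = assemblies × duplexes per assembly × fraction retained × dye brightness.

Protein stain includes empty assemblies, so it cannot decide. Within one lane, brightness approximately cancels in

R = F(double tetramer) / F(single tetramer).

Measure the single near 260 kDa and the double 200–250 kDa higher. Expect roughly 0.6 for good sites and 0.25 or less for nonspecific DNA. Choose the highest R, confirming on native gels because retention is unquantified.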